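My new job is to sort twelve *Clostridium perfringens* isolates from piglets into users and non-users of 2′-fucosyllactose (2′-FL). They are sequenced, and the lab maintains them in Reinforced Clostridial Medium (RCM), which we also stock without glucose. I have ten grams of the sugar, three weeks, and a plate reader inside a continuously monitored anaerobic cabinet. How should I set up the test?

Oxygen exposure during readings is the obvious worry, but the plates need never leave the cabinet.

What bothers me more is that "non-user" is a claim about all conditions, and convenience would have me test just one. Whatever that condition fails to bring out will seem to be missing from the organism, however closely my replicates agree.

The convenient choice here is RCM, and it happens to be a poor one to trust alone. This species can level off in it at the same density with or without 2′-FL, while consuming the sugar in yeast-Casitone medium. The evidence is limited and the reason unknown, but I could misfile all twelve. A healthy glucose control wouldn't warn me, because glucose needs no fucosidase.

I'll therefore use both media with 1% 2′-FL, giving each its own no-sugar, glucose and uninoculated wells. After 48 hours I'll subtract the area under each no-sugar curve from the area with 2′-FL. Every supernatant, including those from flat cultures, goes on a thin-layer plate beside 2′-FL, lactose and fucose standards, and I'll compare acetate and butyrate with the controls. An isolate goes down as a user, with medium and extent stated, if sugar loss accompanies extra growth or acid in either broth.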